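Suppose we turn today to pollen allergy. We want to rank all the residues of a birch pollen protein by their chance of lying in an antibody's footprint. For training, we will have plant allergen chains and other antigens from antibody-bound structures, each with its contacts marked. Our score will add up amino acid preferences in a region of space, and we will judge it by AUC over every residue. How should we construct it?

The choice to watch is what we compare the epitopes against. You may be tempted to say the rest of the surface, because antibodies can't reach the interior. Yet for summed scores on antigen chains from antibody complexes, removing the interior lowers all-residue AUC. Using propensities alone, you barely notice a 1% relative accessibility cutoff. At 5% you give up a few hundredths, and at 10% close to a tenth. Refit a separate exposure term and you still fall short. Expect this for pollen proteins, and check it there.

Why does it happen? Most likely the full table carries a surface-versus-core signal, and this AUC rewards ranking the core low. Filtering also shrinks the sample, however, so some of the loss could be noise.

Here is the recipe. First, split by homology, keeping related allergens together, and do all fitting within training folds. Second, count every non-epitope residue as background. Third, take the log of each amino acid's epitope frequency divided by its background frequency. Fourth, sum those values within about 22 Å of each Cα, with weights declining from 1 centrally to 0.2 at the boundary, and no smoothing along the sequence. Fifth, subtract the number of neighbours in the half-sphere the side chain faces, tuning radius and weight. That buys only about 0.01.

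Finally, where you can, score the biological assembly and remove other known epitopes from the negatives. Together those lift measured AUC modestly, though the advantage over filtering isn't established on assemblies. Watch glycoproteins, some of which score below chance.

For your check, compare three tables on the same held-out families, with and without refitted exposure: unfiltered, filtered at 10%, and randomly thinned to the filtered epitope and background counts. Thin about twenty times. If filtering trails nearly every thinned table, sample size alone can't explain it. If they suffer alike, retest with more data. Unless filtering consistently beats the full table across families, keep the interior in.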